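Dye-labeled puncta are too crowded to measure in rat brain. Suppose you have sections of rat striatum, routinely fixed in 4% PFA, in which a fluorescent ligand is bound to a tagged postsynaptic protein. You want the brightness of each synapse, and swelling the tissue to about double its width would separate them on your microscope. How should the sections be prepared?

Most people would embed, then soften with protease or hot SDS, but that step may be unnecessary. Lightly anchored mouse brain (0.033 mg/ml acryloyl-X, 1 hour), gelled in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide, roughly doubles in pure water without softening or visible cracks. This isn't established for rat, and labs' results differ: another recipe typically cracks or deforms unsoftened brain in water. Keeping the formulation unchanged, compare one spare section's landmarks before and after swelling. If it doubles evenly, undamaged and measurably bright, leave softening out.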